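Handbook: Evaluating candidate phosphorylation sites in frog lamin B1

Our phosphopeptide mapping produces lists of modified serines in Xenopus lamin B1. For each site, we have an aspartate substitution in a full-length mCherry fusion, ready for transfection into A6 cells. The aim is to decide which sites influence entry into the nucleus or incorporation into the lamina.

Most people would transfect these plasmids, look for a rim and confirm it by photobleaching. However, the farnesyl group on the CaaX motif can keep defective lamin stationary at the membrane, making both results falsely reassuring.

1. Give every construct, including wild type, a partner whose CaaX cysteine is replaced by serine. This matters most, because it removes the bias that the readouts share.
2. Compare within each background, at similar brightness in A6 cells, because even normal lamin targets the rim less well without farnesylation.
3. Count roughly 200 cells per construct after one and two days, since import takes time. Call cells nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and otherwise mixed.
4. Bleach each compartment separately, since mobility depends on location. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach).
5. Keep any site that shows a defect in either background, since anchoring may compensate for real damage.

This precaution rests on a single fly mutant. Your paired constructs will test whether it applies to these frog sites.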